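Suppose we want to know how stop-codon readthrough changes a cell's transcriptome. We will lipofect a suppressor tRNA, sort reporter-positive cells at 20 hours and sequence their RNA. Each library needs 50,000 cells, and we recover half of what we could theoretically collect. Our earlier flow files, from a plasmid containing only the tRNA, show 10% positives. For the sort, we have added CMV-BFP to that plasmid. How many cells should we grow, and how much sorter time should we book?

Both answers depend on the positive fraction, and ours came from a different plasmid. Pol III makes the tRNA and Pol II transcribes BFP, but that does not make them independent. A strong Pol II cassette on the same molecule can make readthrough cells several times scarcer, in tandem or convergent orientation. A glance down the microscope would reassure us, because blue cells remain abundant and the remaining positives shine normally.

So we put BFP on a second plasmid and check the tRNA backbone for other Pol II units. The evidence comes from a single cell line, so we first try the split, combined and tRNA-only versions at equal copies, counting positives among all live cells early and at 20 hours.

Now divide the required cells by the positive fraction times recovery. The old figure suggests one million cells per library. If we keep the combined plasmid, a provisional tenfold margin makes that ten million. At 5,000 cells per second, three minutes of sorting becomes over half an hour. Book from the fraction you actually measure.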